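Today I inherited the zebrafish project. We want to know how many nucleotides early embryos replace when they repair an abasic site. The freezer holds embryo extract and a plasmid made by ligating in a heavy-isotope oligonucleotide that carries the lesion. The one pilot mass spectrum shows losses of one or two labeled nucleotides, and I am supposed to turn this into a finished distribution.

Most people would simply run replicates, but those would all use circles that ligation left relaxed. In frog egg extract, relaxed DNA conceals most patches beyond two nucleotides, despite the topoisomerases present. The evidence is narrow and fish may differ, so I need to check.

I'll supercoil half the stock with gyrase and ATP (about three hours, 37°C) and mock-treat the other half. After phenol extraction and precipitation, I'll verify supercoiling on an intercalator-free gel and assay both together. Each distribution will be labeled with its starting topology.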